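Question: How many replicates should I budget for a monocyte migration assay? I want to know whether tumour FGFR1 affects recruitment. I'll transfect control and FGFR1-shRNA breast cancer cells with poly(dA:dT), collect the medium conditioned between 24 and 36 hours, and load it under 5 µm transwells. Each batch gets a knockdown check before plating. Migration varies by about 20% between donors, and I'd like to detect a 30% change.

Best answer: Your calculation assumes that a contrast established at plating still exists after a day of treatment. If the treatment erodes that contrast, the expected effect shrinks too. Replication reduces noise, but it can't recover a difference that the samples no longer have.

Your medium is made late, by cells that have spent at least a day responding to DNA. Should they have regained FGFR1 by then, you'd be comparing two similar media, and could use up many donors concluding that FGFR1 has no bearing on recruitment.

This is a real possibility, because a day of poly(dA:dT) can return a silenced transcript to control levels. Nobody knows why, and whether the protein follows hasn't been established. Steady FGFR1 in stimulated controls won't reassure you, since the rise can be confined to the hairpin line.

Before booking donors, pilot both lines with and without DNA. Lyse the producer cells at 24 and 36 hours, and measure FGFR1 mRNA and protein against matching controls. If depletion holds, do your power calculation for the 30% change, and keep checking the cells behind each batch of medium. If FGFR1 comes back, make the medium from knockout cells and base your replicate number on a pilot with those.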